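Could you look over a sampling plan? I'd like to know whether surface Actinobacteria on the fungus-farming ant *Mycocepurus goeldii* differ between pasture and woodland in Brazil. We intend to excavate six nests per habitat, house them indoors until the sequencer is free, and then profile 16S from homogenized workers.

Reads from a homogenized ant carry no record of where the bacteria lived. Panamanian lower attines hold *Pseudonocardia* in the gut, with little or none on their chest plates, so your apparent surface difference could be internal. Captive fungus farmers can also bear cuticular bacteria unseen in the wild. Whether Brazilian populations behave alike is unknown, so take the same precautions.

Preserve newly emerged workers and foragers at each excavation. Sequence dissected chest plates and guts as separate, uncultured samples alongside blanks, and compare habitats using the plate profiles.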